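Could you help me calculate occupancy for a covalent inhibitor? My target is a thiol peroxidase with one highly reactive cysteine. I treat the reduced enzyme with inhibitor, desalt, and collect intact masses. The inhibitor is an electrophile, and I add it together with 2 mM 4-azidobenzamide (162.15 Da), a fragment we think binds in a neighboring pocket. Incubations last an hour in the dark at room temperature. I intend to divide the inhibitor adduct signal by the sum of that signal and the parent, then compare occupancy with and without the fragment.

Add two species to your denominator before calculating occupancy: +134.14 Da (the azide minus 28.01 for nitrogen) and −32.06 Da (sulfur loss). Widen deconvolution below the parent accordingly. A millimolar aryl azide can convert a reactive thiol to a sulfenamide within an hour, so your fragment may consume the very cysteine your inhibitor needs. Omitting those products would inflate occupancy and conceal the competition. Evidence for this is narrow, so run a fragment-only time course alongside vehicle and thiol-blocked samples. If the products appear, repeat the comparison with 4-aminobenzamide.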